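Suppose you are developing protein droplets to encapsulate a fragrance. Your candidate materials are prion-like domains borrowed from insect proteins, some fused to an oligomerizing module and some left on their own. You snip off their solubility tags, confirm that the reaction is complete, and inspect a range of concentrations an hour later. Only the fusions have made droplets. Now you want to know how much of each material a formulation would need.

Don't cross off the lone domains yet. Molecules that stick together weakly can spend half a day in clear solution before condensing at that very same concentration. Your one-hour inspection cannot even tell you that they need more protein than you tried. So seal the chambers when the protease goes in, keep the temperature fixed, and judge every candidate at the same time, at least twelve hours later. That figure rests on limited evidence, so come back at twenty-four hours. If more dilute samples have turned positive, give them longer.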